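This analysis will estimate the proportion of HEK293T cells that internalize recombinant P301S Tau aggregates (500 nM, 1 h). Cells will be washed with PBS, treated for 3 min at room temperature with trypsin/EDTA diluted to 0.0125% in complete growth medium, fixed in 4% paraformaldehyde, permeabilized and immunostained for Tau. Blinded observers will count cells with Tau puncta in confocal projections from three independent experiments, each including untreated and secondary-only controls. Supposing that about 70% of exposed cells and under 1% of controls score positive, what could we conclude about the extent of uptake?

Follow one Tau aggregate through the protocol. During the hour of exposure, it sticks to heparan sulfate on a cell's surface. It may be engulfed, but many of its neighbours will still be outside when the hour ends, bound by too many contacts for PBS to remove them.

Next comes the trypsin, which is meant to destroy those left outside. However, it has been diluted in complete medium, and assuming the usual 10% serum, it has already met ample protease inhibitors. This is the same medium we use to stop trypsinization. Calcium and magnesium also swamp the diluted EDTA. Three minutes at room temperature would be mild even with active enzyme, so here our aggregate experiences little more than another wash.

Paraformaldehyde then fixes it in place, and after permeabilization the antibody labels it just as it labels internalized Tau. In a projection, a punctum on top of the cell appears to be inside. Only a few survivors are needed to make a cell positive, so the error could be large. Neither control reveals it, because neither shows what surface-bound Tau looks like.

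You could conclude that about 70% of cells have associated Tau, which is only an upper bound on detectable uptake. Some internalization is likely, but its extent is unknown. Use trypsin in serum-free buffer, and check that it clears cells exposed at 4 °C, where Tau binds but endocytosis largely stops. Alternatively, stain surface Tau before permeabilization and total Tau afterwards in another colour, then count cells with puncta lacking the surface label.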